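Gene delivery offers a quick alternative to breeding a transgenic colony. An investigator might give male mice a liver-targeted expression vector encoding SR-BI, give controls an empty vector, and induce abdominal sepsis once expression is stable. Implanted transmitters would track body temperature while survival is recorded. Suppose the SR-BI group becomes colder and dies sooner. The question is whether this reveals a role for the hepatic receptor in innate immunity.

Restricting expression to one organ does not restrict its consequences. In males of one transgenic mouse line, liver-directed SR-BI leaves the adrenal cortex almost devoid of lipid droplets and limits the corticosterone rise during early, antibiotic-treated sepsis. The adrenals themselves express next to none of it. Whether vector delivery does the same is not established, so the experiment should check.

Collect serum from both groups 24 hours after sepsis begins, at a matched time of day. Distinctly lower corticosterone in the SR-BI group signals a possible adrenal confound, even if it has risen from baseline.

The first design to try crosses the two vectors with two treatments: vehicle, and the glucocorticoid and mineralocorticoid combination that improves survival in transgenic overexpressers. Run it on a small scale first to see how controls respond. Steroids can help deficient mice while harming normal ones, so two treated curves may meet for the wrong reason. Measure benefit against vehicle-treated mice carrying the same vector, and make that comparison before drawing an immune conclusion.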